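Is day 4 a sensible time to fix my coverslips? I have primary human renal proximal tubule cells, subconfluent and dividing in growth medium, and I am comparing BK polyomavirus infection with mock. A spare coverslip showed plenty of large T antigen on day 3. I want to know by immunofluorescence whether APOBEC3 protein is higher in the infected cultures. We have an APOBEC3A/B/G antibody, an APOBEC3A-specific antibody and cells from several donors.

Fix on day 4 as you planned. Harvesting within the first week is usual for dividing kidney cells, in which BK infection moves quickly and large T antigen can raise APOBEC3B within days.

A much longer wait is needed in quiescent, differentiated urothelium, such as ureter organ culture. That tissue can be full of viral protein at two weeks and still show almost no APOBEC3, which becomes widespread at about three weeks around cells being extruded. Your cells are proliferating tubule cells, so that schedule does not apply. Waiting three weeks would probably cost you much of the monolayer.

Here is how to proceed.

1. Fix infected and mock coverslips from each donor together. Keep their density and feeding alike, since growth state can affect APOBEC3B.
2. Check that the cells are still well attached. If you have spares, fix some on days 3 and 5 to see the trend.
3. Co-label large T antigen with each APOBEC3 antibody, and add a nuclear counterstain. Include a known positive sample and a control without primary antibody.
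4. Choose fields using the counterstain alone, and image everything with identical settings.
5. Measure background-subtracted APOBEC3 intensity in T antigen-positive cells, T antigen-negative cells and mock cells. Record nuclear signal separately, because APOBEC3B is mainly nuclear.
6. Calculate the difference from mock within each donor, and treat donors as your replicates.

If the broad antibody gives a signal and the APOBEC3A-specific one does not, APOBEC3B is a reasonable suspect, although you would need a knockdown or another specific assay to establish it. If neither gives a signal, look at your positive control first, because endogenous APOBEC3 can be hard to stain. Report any increase as a change in protein staining, which does not by itself demonstrate mutation.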